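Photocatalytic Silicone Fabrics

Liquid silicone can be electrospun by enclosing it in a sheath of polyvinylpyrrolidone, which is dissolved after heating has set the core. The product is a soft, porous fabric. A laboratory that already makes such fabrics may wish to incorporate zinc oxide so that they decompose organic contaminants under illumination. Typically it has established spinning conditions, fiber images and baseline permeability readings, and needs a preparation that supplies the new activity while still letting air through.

The order of operations matters most. Blending zinc oxide into the sheath is convenient, but apparently sound fibers can then merge into a practically impermeable sheet when their support is washed away, even though little oxide remains. Instead, cure oxide-free fibers at 100 °C for 24 hours and strip the sheath with three ethanol washes. Next, submerge the fabric in isopropanol carrying 0.1–0.35 mg/mL oxide, supplying 4–14% of the fabric's mass. Irradiate for two hours (365 nm, 5 mW/cm²), rinse and dry. Confirm permeability before assessing activity.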